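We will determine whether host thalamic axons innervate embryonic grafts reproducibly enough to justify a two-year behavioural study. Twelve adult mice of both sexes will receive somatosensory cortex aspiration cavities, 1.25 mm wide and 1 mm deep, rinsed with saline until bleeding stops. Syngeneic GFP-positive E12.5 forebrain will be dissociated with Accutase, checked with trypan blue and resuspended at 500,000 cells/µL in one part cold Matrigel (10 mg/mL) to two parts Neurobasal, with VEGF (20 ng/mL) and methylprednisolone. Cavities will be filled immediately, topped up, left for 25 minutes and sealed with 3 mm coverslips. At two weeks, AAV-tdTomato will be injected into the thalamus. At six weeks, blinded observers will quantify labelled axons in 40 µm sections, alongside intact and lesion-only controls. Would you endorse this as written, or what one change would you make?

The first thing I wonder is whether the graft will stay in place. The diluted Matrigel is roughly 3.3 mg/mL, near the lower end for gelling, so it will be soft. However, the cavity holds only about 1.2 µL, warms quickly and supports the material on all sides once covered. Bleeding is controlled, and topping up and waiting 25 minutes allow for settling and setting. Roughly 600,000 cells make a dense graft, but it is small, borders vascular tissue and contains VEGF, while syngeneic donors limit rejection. The graft should therefore stay and survive, but will it join the walls that thalamic axons must cross? Gelling guidance cannot answer that. It has been found in experiments with dense embryonic suspensions in these cavities that one part Matrigel to two of medium can give grafts of inconsistent size, often with gaps against the host. A 1:4 mix, only about 2 mg/mL, still sets and tends to fill more evenly. The cause is unknown, the evidence is thin, and laboratories' results are mixed, so it needs checking with your lot.

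Your controls would not expose this. Intact mice show normal innervation and lesion-only mice show the response to injury, but neither contains a graft, and all twelve grafts share one carrier. Blinded observers could accurately count few axons in poorly attached grafts, with nothing to tell them that the mixture was responsible. You might then abandon the behavioural study because innervation seemed unreliable.

My one change is to use one part Matrigel to four parts Neurobasal, for example 10 µL plus 40 µL, keeping final cell and additive concentrations the same and allowing up to 30 minutes to set. Before committing the twelve, compare it with 1:3 and 1:5 in a few mice each, checking graft area, consistency and border gaps at two weeks.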